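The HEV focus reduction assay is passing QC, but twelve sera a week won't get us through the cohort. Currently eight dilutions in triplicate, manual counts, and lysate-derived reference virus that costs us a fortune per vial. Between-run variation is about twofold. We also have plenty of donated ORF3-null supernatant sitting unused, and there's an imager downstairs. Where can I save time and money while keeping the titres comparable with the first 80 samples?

Keep the reference virus for now, and save first through fewer wells and automated counting.

1. Set up the imager first. Tune it on stored plates, if still readable, check it against manual counts on different plates, then lock the settings.
2. Reanalyse your first 80 sera as duplicates and with fewer dilutions, which costs no virus. If titres hold, six threefold dilutions in duplicate would halve the wells per serum. Repeat any that don't bracket 50%.
3. Batch sera to use each thawed vial completely, keeping the inoculum per well unchanged. Reserve enough of one lot to finish, and ask for a bulk price.
4. Bridge the new format with about 20 earlier sera spanning negative to high, over two or three runs. Set limits beforehand, such as mean bias under 1.4-fold and about 90% within twofold of the old format run alongside.
5. Include the same reference serum on every plate, and keep paired bleeds together.

If many sera are likely to be negative, screen at your lowest dilution and titrate only the reactive ones. Should virus still dominate the cost, an in-house lysate stock of the same strain is the closest substitute, though it needs its own bridging run.

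The ORF3-null supernatant is also worth a pilot if it came from PLC/PRF/5 cells, which can release plenty of mutant virus, still enveloped and shielded from antibody. Strip it with 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter (50 kDa), check toxicity and retitrate by foci. Bridge it before switching, since strain differences and secreted ORF2 could shift titres.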